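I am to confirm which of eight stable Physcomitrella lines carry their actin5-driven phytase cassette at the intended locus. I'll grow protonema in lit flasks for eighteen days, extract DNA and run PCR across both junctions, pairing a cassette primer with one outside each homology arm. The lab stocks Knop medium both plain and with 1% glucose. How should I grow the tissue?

Leftover plasmid is the usual fear, but it lacks the outer primer sites, so it shouldn't give the junction bands.

What makes me pause is choosing a medium for a producing line as if only tissue mattered. A supplement can leave growth looking normal while changing how much protein cells accumulate. In illuminated moss using actin5, 1% glucose can remove most of the product over this period, for unknown reasons. If I were identifying lines by phytase activity, I could discard good ones.

That error needs a readout that depends on protein, though, and mine is DNA. The cassette sits at the same locus whether the enzyme is plentiful or undetectable. Either medium will do, so I'll take whichever is ready and run the PCR with the ordinary wild-type and water controls.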